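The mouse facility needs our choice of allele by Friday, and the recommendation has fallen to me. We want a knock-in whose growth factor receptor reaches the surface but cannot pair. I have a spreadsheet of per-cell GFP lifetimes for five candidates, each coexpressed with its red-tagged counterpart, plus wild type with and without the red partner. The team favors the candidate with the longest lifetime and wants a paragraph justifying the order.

Before I commit a year of breeding, I need to know why that lifetime is long. The receptor may have stopped pairing, or its GFP may start from a higher value and be quenched as usual. A point mutation can move that starting value by as much as the whole FRET effect, despite a flexible linker and normal trafficking. There is too little evidence to say how likely that is, and this spreadsheet cannot separate the explanations.

So the order depends on new imaging. I need all five candidates and wild type transfected as donor alone and as donor plus acceptor, side by side, with a crowding control. For each, I'll take amplitude-weighted membrane lifetimes and work out E = 1 − τ(with acceptor)/τ(same construct alone). Then I'll rerank at comparable acceptor levels and low surface density. An overlooked candidate could win, since a shortened baseline can make a monomer look paired.

Even low FRET can leave dimers intact, so I want co-immunoprecipitation on the finalist. My paragraph will recommend holding the order until both checks are done.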